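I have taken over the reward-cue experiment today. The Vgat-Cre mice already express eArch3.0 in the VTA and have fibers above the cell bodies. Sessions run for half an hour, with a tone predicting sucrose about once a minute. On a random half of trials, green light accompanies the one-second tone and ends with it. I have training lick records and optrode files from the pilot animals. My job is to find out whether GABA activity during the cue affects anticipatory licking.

Does the session length argue for another opsin? It would if illumination were continuous, since Arch suppression in these cells can dwindle within a minute, while eNpHR3.0 can last thirty. That difference has limited support and isn't consistent between labs, so I'd check it by recording before any long exposure.

Here, though, each exposure lasts a second, with long dark gaps. Arch handles that well, and I'm keeping it. I'll confirm cue-period suppression in the optrode files, then compare licking on lit and unlit trials, alongside identically illuminated fluorophore-only controls.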